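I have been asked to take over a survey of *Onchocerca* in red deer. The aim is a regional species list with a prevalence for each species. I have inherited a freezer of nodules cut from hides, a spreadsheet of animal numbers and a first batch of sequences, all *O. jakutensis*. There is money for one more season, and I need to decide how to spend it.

I should spend it examining carcasses together with their hides. *O. jakutensis* nodules stick to the hide as it is pulled, but *O. flexuosa* nodules mostly sit in the back-muscle fascia and leave with the meat. My freezer could look just as it does even if *O. flexuosa* were common, and more sequencing would not change that.

First, I need permission to be there at skinning, before anyone trims. I will give each hide and carcass the same number and choose animals without regard to visible lumps, since otherwise I cannot estimate prevalence.

Next, I will go over the inner hide, particularly the lower back and thighs, and then the carcass fascia from shoulder blades to sacrum, plus the thighs. Every nodule gets a surface and a body region. Anything I cannot inspect goes down as unexamined.

The species list should include worms that form no nodules, so I will also take skin pieces of about 8 by 10 cm from the carpal joints and sternum. Methylene blue would show free worms such as *O. skrjabini*, but I prefer shaving and subtilisin digestion, which is more reliable.

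Then I will identify worms from both surfaces by morphology and nd5 or cox1. Position will not do, because even *O. jakutensis* can lie free over the sternum. I must remember that *O. garmsi* may have no reference sequence.

The evidence for this separation is slim, and our processor may skin differently, so I will cross-tabulate species and surface. Each prevalence will count only deer examined in the right tissue. For a species never found in n deer, the upper 95% limit is roughly 3/(n × s), provided I can justify the detection probability s.

I cannot do that for *O. flexuosa* in the inherited material. There I will give the observed proportion with *O. jakutensis*, call *O. flexuosa* inadequately sampled and make no claim about dominance.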